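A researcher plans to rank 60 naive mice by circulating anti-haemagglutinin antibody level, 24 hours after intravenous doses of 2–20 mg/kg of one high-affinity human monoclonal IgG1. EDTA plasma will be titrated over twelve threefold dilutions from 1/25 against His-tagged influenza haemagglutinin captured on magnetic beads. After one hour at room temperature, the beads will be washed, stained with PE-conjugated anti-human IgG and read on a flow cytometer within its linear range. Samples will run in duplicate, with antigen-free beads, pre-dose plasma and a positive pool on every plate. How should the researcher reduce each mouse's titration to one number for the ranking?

Start with where the curves should fall. A day after 2–20 mg/kg, plasma should hold very roughly 20–200 µg/mL of human IgG1. The series therefore runs from around 1–10 µg/mL down to tens of picograms per millilitre or less. For a high-affinity binder, that should cover the transition and baseline in every mouse, although the lowest doses may barely reach saturation. Any single dilution would waste much of this information.

Next, consider whether curve position really measures concentration. With polyclonal sera it would mix abundance and affinity, but these mice carry the same monoclonal, and one day is too soon for an induced response against it. Their curves should be one shape shifted along the log dilution axis. Incomplete equilibration or antibody depletion by the beads would alter that common shape without reordering the animals, given equal bead numbers and timing.

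The concentrated end needs more thought. A classical hook from excess antibody is unlikely because the beads are washed before staining. However, EDTA plasma at 1/25 contributes roughly 0.2 mM chelator. If the His tag is held by nickel or cobalt, an hour's exposure could release some antigen and depress the first few points. Anti-His capture would avoid this, but the chemistry is unstated. Antigen-free beads and pre-dose plasma would look blank either way. Such a dip would distort an area under the curve or an individually fitted plateau, whereas the midpoints should lie near thousandfold dilution or beyond, where little EDTA remains.

Rank the mice by reciprocal half-maximal dilution, fitting background-corrected median PE fluorescence against log dilution with a four-parameter logistic. Share the slope and plateaus within each plate, and express each midpoint relative to that plate's positive pool. As the one precaution, inspect the first dilutions and, if signal rises as plasma is diluted, omit the affected dilutions for all mice before fitting. Antigen stripping is only a possibility, and I am confident in the ranking with that handled.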